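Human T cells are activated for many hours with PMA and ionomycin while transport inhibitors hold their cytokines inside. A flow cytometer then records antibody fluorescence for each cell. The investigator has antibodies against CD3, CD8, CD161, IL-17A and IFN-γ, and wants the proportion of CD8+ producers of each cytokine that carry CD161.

Stain CD161 after permeabilization, together with the cytokines. The reason follows from where an antibody can reach.

Suppose N cells make a cytokine and M of them carry CD161 somewhere. The desired proportion is M/N. Strong activation removes CD161 from the membrane, apparently by drawing it inside, leaving only a fraction s of those M cells detectable from outside. Surface staining therefore gives sM/N. The other cells still make cytokine, so they leave the numerator while staying in the denominator.

Permeabilization opens the interior, and clone DX12 still recognizes CD161 after a Foxp3 buffer set. If it reveals a fraction r of the missed cells, without epitope damage or added background, the measurement becomes:

[s + r(1 − s)] × M/N

Any recovery thus shrinks the undercount. Evidence is thin, and r cannot be assumed to equal one. To check, divide the stimulated CD161+ frequency by the unstimulated frequency for each staining order. Later staining should bring this ratio nearer one. Report combined surface and intracellular CD161, which may include newly made, trapped protein.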